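An absorbance scan is meant to reveal whether a protein binds heme, by showing a new peak. With a TANGO2-family protein and oxidised heme, that peak can take hours to emerge, possibly because the protein favours reduced heme. Scanning promptly misses it. More generally, having the ingredients together doesn't mean that a slow process has had time to finish.

Exercise.

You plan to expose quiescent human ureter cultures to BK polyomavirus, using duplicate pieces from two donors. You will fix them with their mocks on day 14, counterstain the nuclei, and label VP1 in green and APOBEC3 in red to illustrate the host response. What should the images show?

Solution. The design captures a developing process at one moment, when a delayed step may be indistinguishable from a missing one. VP1 shows that the trigger is present, like heme in the tube, while APOBEC3 corresponds to the awaited peak. Expect green, possibly widespread, with almost no red, inviting the mistaken caption "no induction".

The length of the delay has to be learned from ureter itself, where detectable APOBEC3 accompanies the late, cytopathic stage. You can rescan a tube but cannot restart fixed tissue, so move the harvest to about day 21. Find green cells being extruded from the surface, examine several levels, and look for red mainly in their VP1-negative neighbours.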